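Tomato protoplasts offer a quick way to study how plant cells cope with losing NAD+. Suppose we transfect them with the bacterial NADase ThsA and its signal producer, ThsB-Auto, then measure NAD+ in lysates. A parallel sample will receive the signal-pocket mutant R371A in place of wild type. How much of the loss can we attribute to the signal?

Let B be unstimulated wild type's depletion, S the signal's contribution and M the mutant's depletion. Subtracting the mutant gives B + S − M, which equals S only if M = B.

In Nicotiana benthamiana leaves, Bacillus cereus R371A depletes more NAD+ than wild type without ThsB. There M exceeds B, so subtraction underestimates S. In tomato, assume neither equality nor excess. Express each protein alone, and reject R371A if it depletes more.

Estimate S by comparing wild type plus ThsB-Auto against wild type plus inactive ThsB-Auto E85Q. Use catalytically dead ThsA N112A plus ThsB-Auto as the NADase-negative control.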